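Whatever is active enough to prepare a molecule may be active enough to change it further. My reading gave a good example: lysate used to synthesise a protein can also attach phosphates to it. That primes the protein to become protected in a subsequent destruction assay, and the experimenter underestimates how much could have been destroyed.

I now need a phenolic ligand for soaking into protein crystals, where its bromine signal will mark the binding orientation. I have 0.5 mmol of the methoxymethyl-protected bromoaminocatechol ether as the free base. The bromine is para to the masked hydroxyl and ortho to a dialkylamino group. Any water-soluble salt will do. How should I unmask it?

Acid will be my lysate, with access to a strongly activated ring as well as the protecting group. The particular fact I need is that the customary HCl can remove bromine from this position or swap it for chlorine, probably by reversing bromination. Either would weaken my marker and could make the site look poorly occupied.

Phosphates can be stripped off afterwards, but an aryl chloride may be hard to separate, so I must prevent it by matching the acid to the halogen. I will dissolve the substrate in 5 mL of dry methanol, cool to −60 °C and slowly add 0.15 mL of acetyl bromide to make HBr. After half an hour cold and about 12 hours at room temperature, I will evaporate to the hydrobromide and check it by LC-MS before soaking.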